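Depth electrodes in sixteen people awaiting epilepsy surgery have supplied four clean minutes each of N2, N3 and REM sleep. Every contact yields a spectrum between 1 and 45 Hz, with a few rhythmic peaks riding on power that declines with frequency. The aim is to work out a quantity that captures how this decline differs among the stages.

The usual summary is a straight line on log-log axes, but its slope mixes how fast power falls with where the fall begins.

To separate them, consider fluctuations that decay with time constant τ. Their power is proportional to 1/(1 + (2πfτ)²), a plateau followed by a decline. Freeing the exponent gives

log10 P(f) = b − log10(k + f^χ).

Power reaches half its plateau when f^χ = k, which defines the knee frequency, F = k^(1/χ). Differentiating with respect to log10 f gives the local slope:

s(f) = −χ / (1 + (F/f)^χ).

Thus lowering F steepens the slope even at constant χ. With χ = 3, the slope at 10 Hz is −1.5 for F = 10 Hz, but about −2.7 for F = 5 Hz.

Algebra cannot say which parameter sleep changes. Exploratory intracranial evidence points to F, which drops in N3. The exponent is almost equal in N2, N3 and REM, sharing neither the N3 maximum of broadband steepness nor the frequent REM maximum at 30–45 Hz.

Therefore fit this curve plus peaks, take F as the primary outcome, and check χ against an equivalence margin chosen beforehand.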